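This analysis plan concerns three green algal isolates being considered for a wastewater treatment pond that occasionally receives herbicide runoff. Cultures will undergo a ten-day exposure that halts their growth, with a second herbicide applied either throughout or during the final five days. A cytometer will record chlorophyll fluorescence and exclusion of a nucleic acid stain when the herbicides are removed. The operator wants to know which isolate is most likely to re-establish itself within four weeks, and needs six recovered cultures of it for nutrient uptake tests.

The primary outcome will be the fraction of cultures that regrow. Arrested cells can retain pigment and intact membranes without being able to divide, while a few competent cells can restore a population. Cytometry alone could therefore favour the isolate that recovers worst.

1. We will pilot every isolate, dose and schedule in independently treated flasks, with untreated and first-herbicide-only controls. Recovery rates from other organisms or chemicals will not be substituted, because the mismatch may be large or absent here.

2. At washout, we will record absolute dye-excluding cells per mL as a secondary outcome. Ratios to each isolate's control would hide differences in baseline survival.

3. We will resuspend washed cells in herbicide-free medium and count them weekly. A flask will be positive if it shows sustained multiplication by day 28 and subsequently grows after passage. If controls fail to regrow, we will investigate before interpreting that run.

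4. For each condition, we will calculate p = positive flasks / flasks followed, with an exact 95% binomial interval. Isolates will be compared on p within each dose and schedule. Where small numbers leave the ranking uncertain, we will add flasks.

5. We will keep negative flasks until day 56 and list late recoveries separately. The remainder will be reported as showing no regrowth by that day, with no claim that they are sterile.

6. To supply the uptake tests, we will choose the smallest n for which P[Binomial(n, p) ≥ 6] is at least 0.95. This requires eight flasks if p is 0.9 and 40 if p is 0.25. Starting only 6/p flasks would often leave us short. We will repeat the calculation at the lower confidence limit for p to show the risk.

Any statement that an isolate tolerates both herbicides will rest on its regrowth, however well it stains.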